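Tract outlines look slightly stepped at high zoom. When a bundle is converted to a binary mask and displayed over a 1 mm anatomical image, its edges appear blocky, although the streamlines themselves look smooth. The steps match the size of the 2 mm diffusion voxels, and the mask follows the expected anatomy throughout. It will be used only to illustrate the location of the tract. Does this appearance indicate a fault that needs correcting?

No, this is normal and needs no correction. Streamlines have continuous coordinates, so they look smooth, whereas a binary mask marks each voxel as either inside or outside the tract. Your mask was built on the 2 mm diffusion grid, so each step spans two pixels of the 1 mm anatomical image. With steps that match the voxel size and an outline that follows the expected anatomy, it is fine to use as it is.

If you would like a smoother figure, the simplest improvement is to regenerate the mask from the streamlines using the aligned anatomical image as the grid. In MRtrix, run tckmap with that image as the template, then binarise the result. Simply resampling the existing mask with nearest-neighbour interpolation would keep the same blocks. The finer mask may look slightly thinner, or have small holes if the bundle is sparse, so compare it with the original.

You could also display the streamlines themselves, cropped to a thin slab around the slice, which is better for showing the direction of the fibres. For showing location, a semi-transparent mask at about 40 to 50 percent opacity keeps the underlying anatomy visible, and the steps will be much less noticeable at normal figure size.

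Any smoothing is cosmetic and adds no anatomical detail. A caption saying that the tract was derived from 2 mm diffusion data and overlaid on a 1 mm anatomical image is all the explanation a reader will need.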